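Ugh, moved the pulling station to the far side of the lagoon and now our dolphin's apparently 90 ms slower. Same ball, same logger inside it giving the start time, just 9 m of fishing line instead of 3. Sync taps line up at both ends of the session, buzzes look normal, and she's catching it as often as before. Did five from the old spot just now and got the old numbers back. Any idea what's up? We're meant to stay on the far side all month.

My best bet is that the logger starts your clock too early, and the longer line has made it worse. Three times the length means about three times the stretch, plus more sag and drag. The logger registers the line tightening and the ball rotating, but these barely change the echo, so the wait for real movement gets counted as reaction time. Your sync checks and five repeats argue against a clock problem or a lasting change in her.

1. If she wears a tag that picks up the ball's echoes, rescore both sets from echograms (echo range against time). Put time zero at the apex of the V where range stops falling and starts rising. If turns are rounded or she responds at or before zero, also time both sets from the first slope change. If the 90 ms disappears, keep that scoring and use the logger for pull strength.

2. Overlay the accelerometer traces you already have from both stations, aligned on your current start time. A slower rise or lower peak on the far side suggests a softer pull. Film a few pulls without her and compare the time from logger onset to the first few centimetres of travel, looking for your missing 90 ms.

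3. If the pulls differ, replace any nylon monofilament with low-stretch braid such as Dyneema. Take up the slack before each trial without shifting the ball, and keep the run straight and out of the water where possible. Braid can cut, so use a handle and a weak link, and keep loops away from her. If the start is still soft, try a preloaded bungee near the ball, released by the long line.

4. If the ball's movement matches, consider cues. At 3 m she may have heard or seen the puller and got a head start. Try sham pulls there with the line detached. If she responds, screen the puller and quieten the rig.

5. If nothing explains it, run the 9 m line from the old spot. If the delay disappears, compare her range and angle at the pull, since a sideways movement changes echo delay much less than one directly away.

Once the stations agree, confirm with five to ten trials and stay on the far side. Keep the trials already collected, labelled by rig. Without echoes, you may be able to rescore both sets from a common displacement threshold on video. Integrating acceleration is unreliable because tilting mixes in gravity. Don't simply subtract 90 ms, because the lag varies and a gentler pull is a different stimulus.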